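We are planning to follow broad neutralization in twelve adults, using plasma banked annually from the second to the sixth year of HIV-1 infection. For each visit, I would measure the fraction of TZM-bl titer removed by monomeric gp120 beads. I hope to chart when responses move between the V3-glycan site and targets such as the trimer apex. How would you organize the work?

Give each visit its own direct N332 measurement. A broad plasma can depend on that supersite yet be poorly depleted by gp120, so declining depletion could suggest a switch that never occurred.

Use the same wild-type pseudoviruses and their single and double supersite glycan knockouts throughout, ideally from several subtypes. Run each person's visits together. A practical threshold is a wild-type to knockout ID50 ratio above 2 in at least four backgrounds. Follow the apex, gp120-gp41 interface and membrane-proximal external region too.

Adsorption performs differently from one lab to the next, so examine yours at weakly depleted visits. Pick a virus pair with a ratio above 2, and retest it with gp120-adsorbed and control-bead plasma side by side. A ratio still above 2 after adsorption means that N332-dependent activity escaped. A lower wild-type titer with no remaining knockout effect means that it was removed for that virus, leaving other sites to map.

Draw the N332 timeline from the knockout ratios at all five visits.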